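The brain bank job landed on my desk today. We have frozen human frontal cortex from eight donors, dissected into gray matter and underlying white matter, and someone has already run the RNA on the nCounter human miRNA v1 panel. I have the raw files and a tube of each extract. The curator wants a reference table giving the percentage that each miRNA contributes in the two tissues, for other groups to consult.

Dividing by the lane totals only works if the panel saw all the major species. Gray matter should be rich in miR-124, and v1 can miss that miRNA even in induced neurons where it dominates. The evidence is slim, the cause is unknown and my material is different, so I need to measure it here. Rechecking the largest counts would tell me nothing about it.

First I'll list what I expect from neurons and glia, then compare that with the probe list and the raw, unfiltered rows. Anything expected but absent or near background gets a qPCR assay, and miR-124 gets one regardless.

Next I need at least two anchors that both methods quantify comfortably. A stem cell miRNA such as miR-302a would be useless in adult cortex. I'll try miR-9 and miR-103 if their counts are well clear of background, plus a few other detected miRNAs as checks.

I'll normalize to the positive controls and run qPCR on those same extracts. Gray-to-white fold changes by ΔΔCq, with 5S rRNA as reference, should match the panel's for the detected miRNAs.

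If miR-124 proves scarce or correctly counted, I'll leave it alone. Otherwise, for each donor, tissue and anchor, I'll compute anchor counts × 2^(anchor Cq − miR-124 Cq). The mean over anchors replaces the bad reading. Then I'll redo the totals and every percentage and rank, marking the entry as qPCR-derived wherever it appears.

I'll also record how far the anchors disagree and whether either alone changes the order. I am assuming similar reverse transcription, roughly twofold amplification per cycle and typical anchor probes, and matching fold changes won't prove all that. Since people will quote these percentages, I should calibrate target and anchors against synthetic RNAs. A lane of synthetic miR-124 would show whether the probe itself fails.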